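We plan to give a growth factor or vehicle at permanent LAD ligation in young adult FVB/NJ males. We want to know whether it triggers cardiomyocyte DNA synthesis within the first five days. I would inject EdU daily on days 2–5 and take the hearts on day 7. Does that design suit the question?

EdU marks DNA made shortly after each dose, so injections must cover the period you are asking about. Early dosing misleads when the goal is the peak injury response, which comes around days 12–15 in untreated mice of this kind. Your question concerns the first five days, so early dosing is correct.

Give both arms identical courses, identify cardiomyocyte nuclei with a Tnnt2 intronic probe, and score border and infarct zones separately and blind. Count generously, since vehicle labeling will be sparse. Go ahead with days 2–5 and the day 7 harvest.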